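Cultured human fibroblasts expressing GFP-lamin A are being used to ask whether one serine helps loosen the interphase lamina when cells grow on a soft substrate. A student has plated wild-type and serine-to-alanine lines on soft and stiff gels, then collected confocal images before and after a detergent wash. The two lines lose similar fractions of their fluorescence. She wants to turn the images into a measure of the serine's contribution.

Start with what produces each image. After washing, fluorescence reports lamin that withstood detergent. Before washing, it reports where the cell had placed its lamin. Phosphorylation at other sites might permit removal without supporting normal redistribution, so equal losses cannot establish equal loosening. The unwashed images must be measured for redistribution.

In a confocal plane through the nuclear equator, mean rim intensity is approximately b + kP, and mean interior intensity is b + kN. Here b is background, k is the imaging gain, and P and N are the peripheral and interior lamin levels. Therefore Q = (rim − b)/(interior − b) estimates P/N. The interior must exceed background, and the section must exclude the lamina above and below it, which is harder in flat nuclei.

Movement inward lowers Q. For each independent culture, calculate D = mean Q on soft gels/mean Q on stiff gels, then compare lines. A mutant D closer to 1 suggests that the serine contributes despite normal extraction.

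This reasoning comes from limited evidence in worm gonads. First verify that wild-type fibroblasts reproducibly give D below 1.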